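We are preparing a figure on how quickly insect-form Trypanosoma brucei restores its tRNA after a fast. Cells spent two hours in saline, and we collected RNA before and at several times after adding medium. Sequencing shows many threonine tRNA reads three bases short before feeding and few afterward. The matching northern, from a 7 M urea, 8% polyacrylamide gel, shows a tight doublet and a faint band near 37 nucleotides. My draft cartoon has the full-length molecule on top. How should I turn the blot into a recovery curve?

Settle the labels before drawing the curve, because your cartoon is probably upside down. With this organism, tRNA and gel, the form lacking the 3′ CCA tail migrates behind the longer, intact form. Following length order would make recovery look like further trimming.

1. Deacylate RNA from the fasted cells. Add an adapter, ligase and a splint that permits joining only to a complete tail, and prepare a control without ligase.
2. Blot both reactions and probe the tRNA body. Expect the lower band to shift into a ligation product while the upper stays put. This identifies the bands by their ends.
3. Check that the upper band withstands mild alkali and gives no leader or trailer signal, excluding charging and precursors.
4. Confirm that it fades after feeding as the short reads decline. Library bias means that only the trends need match.
5. With those results in agreement, plot trimmed / (trimmed + intact) against time, and draw the trimmed molecule slightly above the intact one.

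Omit the 37-nucleotide band from the sum. It fits the 3′ half, which can persist for two hours after feeding and would distort the curve.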